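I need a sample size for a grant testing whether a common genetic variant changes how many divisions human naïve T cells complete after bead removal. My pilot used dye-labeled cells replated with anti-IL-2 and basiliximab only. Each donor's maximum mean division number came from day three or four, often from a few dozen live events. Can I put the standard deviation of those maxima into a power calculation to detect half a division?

Repeat the pilot first, because death under blockade alone makes those maxima, and their standard deviation, unreliable. Include 31.6 U/mL IL-2 with the anti-IL-2 (MQ1-17H12, 5 µg/mL) and basiliximab (1 µg/mL). Though beyond the antibodies' neutralizing capacity, this keeps cells alive without prolonging their burst. The dose has limited validation, so confirm better survival and unchanged division against adequately populated antibodies-only wells, lowering it if division rises. Recalculate each donor's peak Σ(i × C_i)/ΣC_i, where C_i is generation i's live count divided by 2^i, and base recruitment on that spread.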